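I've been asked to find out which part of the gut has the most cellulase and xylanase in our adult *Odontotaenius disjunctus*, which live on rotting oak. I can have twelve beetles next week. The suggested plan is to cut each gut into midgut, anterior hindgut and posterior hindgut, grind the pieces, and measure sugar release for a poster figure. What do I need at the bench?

Above all, I must slit each segment and assay its contents apart from its wall. In these beetles, grinding whole pieces puts the midgut first, yet only about a fifth of its activity comes out with the contents. The hindgut has no comparable loss, so its combined contents have roughly twice the activity of the midgut's.

Twelve beetles give me six replicates.

1. I'll weigh two beetles per replicate and separate the three regions.
2. I'll slit each pair of segments lengthwise in 100 µL of HEPES, at pH 8.4 for midgut, 7.2 for anterior hindgut and 6.8 for posterior hindgut, opening the midgut's peritrophic membrane too.
3. I'll collect the contents with their wood particles, which carry about half the anterior hindgut's luminal activity. The walls get their own assay.
4. I'll sonicate, spin at 20,000 × g for 10 minutes at 4°C, and save the supernatant.
5. I'll wash the pellet three times with 100 µL of protease inhibitor solution, extract it in 100 µL of CelLytic B for 10 minutes on ice, and spin briefly.
6. I'll incubate 30 µL of each extract with 200 µL of 2% microcrystalline cellulose or 0.025% corn xylan at the region's pH for 1 hour at 37°C, then measure reducing sugars.
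7. I'll add both extracts' activities per gram of beetle, then add the two hindgut compartments.

I expect a clear hindgut lead for xylanase. For cellulase, the lead is less certain and needs both compartments added together.

My caption should say "enzyme capacity," since digestion also depends on how long wood stays in each region. I won't call the wall activity epithelial, because it might instead be enzyme that reaches wood but gets left behind by gentle collection. The poster will rank regions by contents, with the walls in a second panel.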